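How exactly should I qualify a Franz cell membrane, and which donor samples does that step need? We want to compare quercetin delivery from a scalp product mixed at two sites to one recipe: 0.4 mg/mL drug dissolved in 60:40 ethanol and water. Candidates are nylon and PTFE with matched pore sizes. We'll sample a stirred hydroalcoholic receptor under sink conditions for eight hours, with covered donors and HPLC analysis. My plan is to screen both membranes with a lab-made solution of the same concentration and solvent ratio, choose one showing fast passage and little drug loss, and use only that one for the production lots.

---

Normally a membrane is qualified by showing that it neither takes up the drug nor unduly delays it, and a lab solution serves for that. It would fail me if the production lots interacted with the membrane differently, for instance through polymers, surfactants or particles that block pores. Here, though, both sites make dissolved quercetin in the same ethanol and water mixture. A true solution retains no structure from mixing, so the lab solution is effectively the product. A site error in strength or solvent ratio is something the comparison could pick up, and is unlikely to reverse the membrane choice.

Nylon can bind polyphenols through hydrogen bonding, while hydrophobic PTFE may wet poorly. Both problems would appear in the proposed screen as drug loss or slow, erratic passage. Covered donors limit evaporation and the resulting precipitation, and any oxidation over eight hours would show in a control without membrane. I see no likely failure that only production samples would reveal.

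For the qualification, I would soak three pieces of each membrane for eight hours at 32°C in quercetin diluted in receptor medium to an early sample concentration, and likewise in the donor solution, alongside controls without membrane. I would look for about 95 to 105 percent recovery and no interfering HPLC peaks from blank membrane extracts. Then I would run six cells per identically prewetted membrane with the lab solution, sampling at 15 and 30 minutes and at 1, 2, 4, 6 and 8 hours, and finish with a mass balance. The membrane with good recovery and fast, repeatable passage wins.

I am fairly confident the plan is sound. Qualification needs only the lab-made 0.4 mg/mL solution and blank vehicle as donors, and both sites' lots can then be run on the single chosen membrane.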